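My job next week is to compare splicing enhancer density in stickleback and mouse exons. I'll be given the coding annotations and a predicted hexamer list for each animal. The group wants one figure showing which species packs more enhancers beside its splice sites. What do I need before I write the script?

I need evidence that each list fits its own exons, since a predicted list can favour amino acids that the boundaries avoid and so might fake a species difference. I'll compare A and C content in shared and species-specific hexamers. Then I'll correlate each amino acid's usage with distance from the boundary, and rank-correlate those trends with how overrepresented its codons are in the list. Clearly negative means I keep the list. If trends exist but the result is positive or near zero, I'll also scan both animals, trying the human list first. I'll plot both answers and mark any list-dependent difference as unresolved.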